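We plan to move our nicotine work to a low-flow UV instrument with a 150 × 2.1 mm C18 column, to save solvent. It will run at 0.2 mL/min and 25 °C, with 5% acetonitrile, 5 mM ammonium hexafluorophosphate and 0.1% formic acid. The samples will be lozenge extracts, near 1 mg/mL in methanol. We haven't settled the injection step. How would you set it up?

The usual approach is to allow about 1% of the void volume, but your retention comes from a lean dose of counterion, which the sample solvent lacks. Separations of that kind can lose their peak shape far below the textbook allowance. This is an observation without an agreed explanation.

On a 4.6 mm column of the same length, your eluent can give malformed, unrepeatable nicotine peaks with just 1 µL of methanolic sample, under 0.1% of the void volume. Yours has about a fifth of that volume, so I would suspect trouble from around 0.2 µL. That is an extrapolation from narrow evidence, but any such distortion would be easy to blame on the new instrument.

The wider column's remedy of injecting 0.5 µL scales to about 0.1 µL, which your autosampler may not deliver precisely. Instead, raise the aqueous salt to 20 mM and prepare the extracts in mobile phase, at about 0.2 mg/mL, checking recovery. Start with 1 µL. Superimpose six injections of the strongest real extract, which should agree in width and tailing and show no wandering shoulders. If some methanol must remain, compare that preparation with a methanol-free one at equal load before adopting it.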